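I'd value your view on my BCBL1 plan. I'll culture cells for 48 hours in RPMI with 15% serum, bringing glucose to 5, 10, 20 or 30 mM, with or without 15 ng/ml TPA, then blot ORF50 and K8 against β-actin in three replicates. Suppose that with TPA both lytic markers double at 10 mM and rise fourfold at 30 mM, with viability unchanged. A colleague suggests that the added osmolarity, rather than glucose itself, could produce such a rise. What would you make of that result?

Consider what a cell feels on entering your medium. Going from 5 to 10 mM glucose adds about 5 mOsm to roughly 290, under 2% and comparable to ordinary variation between media batches. Even 30 mM adds only about 9%. The cell shrinks slightly, recovers its volume within minutes to hours, and spends two days responding to TPA. Osmolarity would have to double both markers at that first tiny step, which is implausible.

Meanwhile, the cell keeps consuming glucose. A dense culture could use several millimolar in 48 hours, as a rough estimate, leaving the 5 mM cells alive but short of fuel at harvest. That could inflate the first doubling, but it explains the further doubling between 10 and 30 mM poorly. Measuring glucose in the spent medium will show the real exposure. I assume you start from glucose-free RPMI, since the standard formulation contains 11 mM.

I would read your result as glucose dose-dependently enhancing TPA-induced lytic protein expression. A condition with 5 mM glucose, 25 mM mannitol and TPA would answer your colleague directly, and I expect it to resemble your 5 mM TPA lane.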